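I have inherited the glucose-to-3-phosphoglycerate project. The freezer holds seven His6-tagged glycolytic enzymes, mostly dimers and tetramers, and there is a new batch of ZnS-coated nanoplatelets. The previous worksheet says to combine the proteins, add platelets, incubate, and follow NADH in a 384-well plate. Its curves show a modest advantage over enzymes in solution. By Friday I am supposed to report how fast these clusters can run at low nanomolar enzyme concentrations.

Repeating that worksheet would only tell me how fast a premix runs. The multimers cross-link platelets quickly and hold tightly, so my pipetting sequence probably decides who ends up next to whom. Following the pathway should beat the premix, and going backward should be worst. That architecture hasn't been confirmed, and other groups' outcomes vary, so I need my own comparison.

I'll put platelets in buffer and add glucokinase, phosphoglucose isomerase, phosphofructokinase, aldolase, triose phosphate isomerase, glyceraldehyde-3-phosphate dehydrogenase and phosphoglycerate kinase, in that order. Each gets a gentle mix and 10 minutes to bind.

In another tube, I'll deliver one seventh of the platelets ahead of each enzyme, leaving 10 minutes between additions. Fresh portions give an extra boost on quantum dots, but I can't assume that carries over to platelets. This tube takes over two hours, so I'll start it first.

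My controls will be the old premix and enzymes without particles, at exactly the same enzyme concentrations. All get an equal final incubation before glucose, ATP, NAD+, phosphate and the remaining cofactors go in. I'll read three replicates each, with the reader's shaking turned off because it erodes the benefit.

Then I'll take the winner and titrate platelets on both sides of 1.25 nM at fixed enzyme levels. Too many may make aggregates that drop out. I also need on-platelet kinetic constants to simulate the best ratios, which might roughly double the advantage.

For evidence of channeling, I'll extend each linear segment back to the time axis and look for a shorter lag. Free enzyme competing for an intermediate should also hurt the clusters less. If a step with little driving force stalls with its substrate far below Km, I'll split the pathway there, purify that intermediate, and feed it concentrated to a second set of clusters.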